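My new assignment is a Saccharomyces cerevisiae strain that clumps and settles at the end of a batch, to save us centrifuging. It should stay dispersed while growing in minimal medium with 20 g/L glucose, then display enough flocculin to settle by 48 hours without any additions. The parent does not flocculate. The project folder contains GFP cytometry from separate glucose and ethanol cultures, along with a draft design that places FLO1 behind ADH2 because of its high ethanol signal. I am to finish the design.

What I need to know is how much protein a promoter delivers in cells that have just exhausted their glucose. The folder cannot tell me, because cells raised on ethanol were not in that state. ADH2 can be a few dozen times weaker after the shift in minimal medium, perhaps because it starts when translation is running down. The draft strain could grow beautifully and never settle.

SSA1 looks the better bet. Its expression builds across the shift and is highest at around two days. HXT7 also builds then, but is highest at around one day. I will test both, with ADH2 for comparison and TEF1 as a yardstick.

I will begin with GFP in the non-flocculating parent, since clumps would spoil the cytometry. All four cassettes will share a terminator and an integration site, and the untransformed parent will grow beside them.

The flasks must contain our real medium, buffered with 100 mM MES. I will collect cells during early growth, roughly four-hourly as the sugar runs out, and then at intervals until hour 48. Glucose and ethanol assays will show when each culture actually shifts.

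For each fresh sample I will acquire 5,000 to 10,000 cells. Mean fluorescence, forward scatter and side scatter give N = FL / sqrt(FSC × SSC), which allows for size and complexity. With the parent's value as Nref, my score is 100 × (N / Nref − 1).

I want that score low during growth and high in absolute terms towards the end. A late maximum may only reflect stored GFP, so I will not read it as ongoing transcription.

The best two promoters will then drive FLO1, and I will compare growth, flocculin level and settling over time. SSA1 has only modest reporter evidence behind it, and its stress response could cause early clumping, so those strains will decide the final design.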